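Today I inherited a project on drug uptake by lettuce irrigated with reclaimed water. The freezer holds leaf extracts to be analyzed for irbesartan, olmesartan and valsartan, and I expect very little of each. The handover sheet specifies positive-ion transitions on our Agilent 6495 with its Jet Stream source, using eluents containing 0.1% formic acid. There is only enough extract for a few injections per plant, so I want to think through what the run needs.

My first move is to try 1 mM ammonium fluoride instead of the acid. For most sartans on this source, that can mean roughly ten times the [M+H]+ signal, so following the sheet could turn measurable residues into nondetects. I cannot judge this with a phenoxy herbicide or perfluorinated acid, whose negative ions change by just 20–40%. The estimate comes from a single laboratory. I will therefore compare mean areas from replicate 10 ng/mL sartan standards in each eluent, flushing at the changeover, and check detectability in spiked lettuce before using any samples.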